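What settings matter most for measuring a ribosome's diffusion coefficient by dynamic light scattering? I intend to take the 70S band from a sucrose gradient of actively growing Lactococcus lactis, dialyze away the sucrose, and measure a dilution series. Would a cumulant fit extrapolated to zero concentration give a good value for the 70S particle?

The sample's composition matters more than the settings. L. lactis joins ribosomes into 100S dimers using long-form hibernation promoting factor (HPF). There is a strain in which the dialyzed 70S band shows many dimers by cryo-EM, even from growing cultures. A cumulant fit gives an intensity-weighted average, so any dimers in your cuvette would count disproportionately and lower the diffusion coefficient. Light scattering will not resolve two species this close in size, and you cannot rely on dilution to separate the pairs.

Freeze a cryo-EM grid from the same dialyzed stock. Count a few hundred ribosomes where the particles lie well apart. Call a pair a dimer only if it meets through the 30S subunits, and verify that geometry with 2D class averages. Grid counts are not solution proportions, so do not use them to correct your fit.

If you see few dimers, run the dilution series and state the count alongside your result. If you see many, set that stock aside and try preparing ribosomes from a strain missing HPF or its C-terminal domain.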